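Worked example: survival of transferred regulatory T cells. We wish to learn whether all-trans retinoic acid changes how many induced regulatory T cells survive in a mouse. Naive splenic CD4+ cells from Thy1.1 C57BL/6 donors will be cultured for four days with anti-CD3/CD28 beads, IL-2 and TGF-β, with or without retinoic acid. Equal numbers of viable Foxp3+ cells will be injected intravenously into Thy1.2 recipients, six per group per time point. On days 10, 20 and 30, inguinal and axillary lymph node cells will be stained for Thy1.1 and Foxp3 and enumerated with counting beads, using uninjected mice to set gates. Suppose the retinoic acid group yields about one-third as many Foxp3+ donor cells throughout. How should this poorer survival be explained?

The count in a lymph node depends on how many donor cells remain alive, how many still express Foxp3 and where they have travelled. Reading it as survival requires both preparations to distribute similarly.

Retinoic acid directly undermines that assumption. During activation it induces integrin α4β7 and CCR9, which direct T cells to the intestine and associated lymphoid tissue, while suppressing skin-homing receptors and tending to lower CD62L, which is needed to enter peripheral nodes from blood. Inguinal and axillary nodes drain skin and hold only a small share of the transferred cells. A fall from, say, 3% to 1% of the cells residing there would produce the entire result without any additional death, and a shift of that size is quite plausible. The constant ratio from day 10 to day 30 also fits an early difference in distribution. A continuing survival disadvantage should widen the gap, although an early wave of death remains possible.

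Loss of Foxp3 could also lower the count, but it is a weaker explanation because retinoic acid generally maintains or improves Foxp3 expression. The Foxp3-positive share of Thy1.1 cells, compared with that at injection, would help assess this.

The result therefore does not establish poorer survival. It most likely reflects redirection of treated cells towards the gut. Total and Foxp3-positive donor cells should also be counted in small intestinal lamina propria, mesenteric nodes, Peyer's patches, spleen and liver, including an early time point, with α4β7, CCR9 and CD62L measured before transfer. Only a deficit across these sites together would support reduced persistence.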